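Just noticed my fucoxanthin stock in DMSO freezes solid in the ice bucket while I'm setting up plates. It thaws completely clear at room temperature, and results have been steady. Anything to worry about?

No, that's normal. DMSO freezes at about 18.5°C, so it will always set solid on ice. A stock that thaws completely clear and gives steady results is behaving as it should, and there's no reason to remake it or doubt your earlier plates.

Just keep the tube in a rack at room temperature while you set up, wrapped in foil, since light matters more to fucoxanthin than an hour on the bench. Let it thaw fully and give it a quick vortex and spin before pipetting, because the liquid in a partly frozen tube can be more concentrated than the rest. Letting it warm before opening also keeps condensation out, which helps because DMSO readily takes up water.

When dosing, add the stock to prewarmed medium and mix straight away, as cold medium encourages precipitation. Keep the final DMSO concentration the same in every well, including controls, ideally at 0.1% or below.

For storage, small, tightly capped aliquots in the dark at −20°C are fine, or −80°C if you're keeping them for many months. If you're working from a single tube, split it the next time you thaw it, and otherwise carry on as you are.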